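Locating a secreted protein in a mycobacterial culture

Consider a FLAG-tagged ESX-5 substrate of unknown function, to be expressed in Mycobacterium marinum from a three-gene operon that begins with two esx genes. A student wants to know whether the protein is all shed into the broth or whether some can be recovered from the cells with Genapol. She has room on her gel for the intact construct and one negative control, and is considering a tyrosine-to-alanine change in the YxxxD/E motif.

Release and extractability are separate properties. In M. marinum, a motif mutation can remove an ESX-5 substrate from the broth while leaving it in the Genapol extract. Removing the upstream esx pair makes the same protein undetectable in both, although the cells still contain it. This contrast is established for one heterologous substrate, and it makes the pair deletion the default control for similarly arranged operons.

Grow the intact and deletion strains in parallel, collect the cells, and precipitate the supernatants with TCA. Rotate the intact cells for 30 minutes at room temperature in PBS containing 0.5% Genapol X-080, then separate cells from extract. Blot all three fractions, with GroEL reporting lysis and PE_PGRS reporting secretion and extraction. The result measures extractability, which alone does not prove surface exposure.

For a new substrate, dilute the intact sample to match the control's cellular signal, and look for an extract band from the intact construct only. A persistent control band or inadequate expression calls for trying an ESX-5 mutant and staining intact bacteria. The student should give her control lanes to the pair deletion.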